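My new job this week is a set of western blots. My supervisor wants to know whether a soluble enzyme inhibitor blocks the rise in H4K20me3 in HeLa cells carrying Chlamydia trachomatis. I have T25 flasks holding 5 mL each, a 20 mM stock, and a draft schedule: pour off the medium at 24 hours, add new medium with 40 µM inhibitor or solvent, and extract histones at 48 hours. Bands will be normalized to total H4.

Pouring off the medium bothers me. Feeding at that stage partly suppresses the very hypermethylation I'm after, and that happens in the cells regardless of how I detect it. Solvent would remain a fair control, but with a fainter band. A blot already averages responding and nonresponding cells, so I have little signal to spare.

I'll dose the flasks as they stand. Volume × final concentration / (stock − final) gives 5,000 × 40 / 19,960, or about 10 µL. I'll premix that with a little of each flask's medium, return it, and rock, doing likewise for solvent.

I also need unopened flasks and flasks given only new medium, with infected and mock versions of all four conditions. I'll look for the rise in the unopened pair first. The refed lanes will show what feeding removes, and the solvent lanes will test my assumption that direct addition preserves the rise. Only then will I judge the inhibitor, checking inclusion fluorescence in sister cultures in case it merely slows the bacteria.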